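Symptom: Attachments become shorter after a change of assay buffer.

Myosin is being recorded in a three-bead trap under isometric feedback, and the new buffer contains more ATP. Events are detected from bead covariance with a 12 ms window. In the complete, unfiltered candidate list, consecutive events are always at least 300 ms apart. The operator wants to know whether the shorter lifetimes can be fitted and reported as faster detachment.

Explanation: Each lifetime runs from a covariance drop to its recovery. Under feedback, a momentary recovery can cut one attachment into pieces. That leaves gaps shorter than twice the window with no return of motor-bead force to baseline, and such gaps must be closed before filtering. Here the limit is 24 ms and every gap is at least 300 ms, so nothing qualifies.

Action: Keep the detected boundaries, exclude events below the 24 ms dead time, and fit with that cutoff. Report the faster detachment, which is expected when ATP binding limits release.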